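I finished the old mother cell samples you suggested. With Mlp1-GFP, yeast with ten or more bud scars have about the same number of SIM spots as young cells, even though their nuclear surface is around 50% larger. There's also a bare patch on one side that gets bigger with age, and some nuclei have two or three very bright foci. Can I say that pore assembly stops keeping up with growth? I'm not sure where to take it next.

Not yet, because Mlp1 marks only pores that carry a nuclear basket. Pores beside the nucleolus normally lack it, and the nucleolus enlarges with age, which is my best bet for your bare patch. Old mothers also accumulate basketless pores associated with rDNA circles. The bright foci could be pore clusters, each counted as one spot, or Mlp1 collecting away from pores.

Next, I'd add a red tag to a scaffold nucleoporin such as Nup170 in your Mlp1-GFP strain, and make a second strain with Nop1-mCherry to see whether the patch overlies the nucleolus. Compare about 30 young and 30 old nuclei in each of three preparations. Measure total scaffold fluorescence at the envelope in widefield images too, since clustering won't reduce it.

Scaffold spots within the patch would indicate basketless pores. Foci bright in both channels would suggest clusters, while foci containing only Mlp1 should be left out of pore counts.

If scaffold counts and total fluorescence both lag behind surface area, you can say that pore density falls. Blaming assembly would take a further experiment, such as a tag exchange to follow new protein, because pores are also degraded and passed to daughters. For now, you can report that the density of resolvable Mlp1 spots is about a third lower in old mothers.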